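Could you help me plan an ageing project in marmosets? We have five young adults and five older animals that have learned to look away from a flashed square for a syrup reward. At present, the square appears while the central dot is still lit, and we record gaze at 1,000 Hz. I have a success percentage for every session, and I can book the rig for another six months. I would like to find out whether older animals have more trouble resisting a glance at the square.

Spend those months measuring accuracy as a function of how long the animal had to process the square. A session percentage blends involuntary capture, lapses of the rule and response timing. An older animal that responds slowly could score well because it rarely moves while the pull is strongest.

1. Make the dot's disappearance the permission to move, after about 1,000 ms of fixation. Flash the square for 100 ms, unpredictably mixing 100 ms gaps and occasional 200 ms gaps with zero-gap and overlap trials. Allow departures before the square, or you will train away the responses you need.
2. Train both groups until performance is stable, since practice can resemble an age effect.
3. Calculate raw processing time (rPT) as saccade onset minus cue onset. Adjust the gaps until it spans 0–300 ms, with dense coverage at 70–170 ms. Collect several thousand trials per animal, guesses included.
4. Count first saccades within 45° of the goal as correct and within 45° of the square as errors. Report the rest separately.
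5. For each animal, pool timing conditions and plot correct / (correct + errors) in sliding 30 ms bins of rPT. Fit the maximum of two sigmoids, one falling from 0.5 and one rising.
6. Compare chiefly recovery time, where the rise reaches 75%. Measure capture as the mean of max(0, 0.5 − accuracy) in a fixed early window. Measure lapses as one minus accuracy on each group's own plateau, sampling beyond 300 ms if necessary.
7. Bootstrap trials for confidence intervals, try other angular limits, and see whether the animals agree.

Capture peaks near 100 ms in macaque gap tasks and urgent human tasks, yet unhurried people often make reflex-like errors at 160–250 ms. Findings vary among labs and may not transfer to marmosets, so first confirm that your pilot curves begin near chance and contain a well-sampled dip.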